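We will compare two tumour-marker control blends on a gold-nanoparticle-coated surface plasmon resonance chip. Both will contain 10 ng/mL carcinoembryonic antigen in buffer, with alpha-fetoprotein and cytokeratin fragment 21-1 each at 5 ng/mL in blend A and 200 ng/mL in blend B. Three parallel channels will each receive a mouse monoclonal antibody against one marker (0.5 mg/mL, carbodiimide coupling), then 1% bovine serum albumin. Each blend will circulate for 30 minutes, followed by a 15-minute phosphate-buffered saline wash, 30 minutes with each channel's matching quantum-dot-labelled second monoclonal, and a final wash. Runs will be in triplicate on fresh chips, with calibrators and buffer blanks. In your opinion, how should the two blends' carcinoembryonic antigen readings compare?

If I follow a carcinoembryonic antigen (CEA) molecule through its channel, the first 30 minutes are spent in mild buffer, passing antibodies that recognise it. In blend B it has forty times as many neighbours from the other markers, but these total only 400 ng/mL, far too little to crowd it or change the viscosity. Neither is a recognised binding partner. Once captured, it waits through the wash and labelling with its epitopes intact, and is equally likely to dissociate in either blend.

Could those neighbours be captured and counted in its place? Alpha-fetoprotein belongs to the albumin family and the cytokeratin fragment comes from an intermediate filament, so neither resembles CEA's immunoglobulin-like domains. A stray molecule would have to stick, survive 15 minutes of washing, and then bind a second CEA-specific monoclonal. To raise the reading by 10%, the extra 390 ng/mL would need to mimic 1 ng/mL of CEA, or roughly 0.3% cross-reactivity through the entire sandwich. That is unlikely for unrelated proteins facing two recognition steps.

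I also wonder whether a neighbour stuck nonspecifically to the gold could pick up its own quantum-dot label. But each channel receives only its matching second antibody, so that label never reaches it, and its unlabelled mass on a blocked, washed surface should be negligible.

I expect the two blends to give the same CEA reading within ordinary chip-to-chip variation, both close to 10 ng/mL.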